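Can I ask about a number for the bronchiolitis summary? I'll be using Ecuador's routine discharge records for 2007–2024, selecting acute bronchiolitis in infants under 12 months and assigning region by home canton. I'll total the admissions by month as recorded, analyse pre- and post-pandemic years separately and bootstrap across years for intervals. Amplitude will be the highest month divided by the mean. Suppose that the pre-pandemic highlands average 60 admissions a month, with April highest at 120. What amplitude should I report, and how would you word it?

The stated definition gives 120 divided by 60, or 2.0. Month length barely affects this: April has 4.0 admissions a day against an annual average of about 1.97, giving 2.03. Choosing the highest month adds little upward bias either. If the pre-pandemic period is 2007–2019, the Aprils contain about 1,560 admissions, with counting noise of roughly 2.5% against an excess of 100%.

Seasonal variation in recording or diagnostic effort deserves a comparison of sizes. To create the peak alone, it would have to make an April case twice as likely to be recorded as a case in an average month, repeatedly and across many hospitals. Discharge records are routinely generated for inpatient stays, and infants are admitted mainly because of breathing or feeding difficulty. Some greater readiness to use the bronchiolitis label in season is plausible, but even an illustrative 10% inflation would leave an underlying ratio of about 1.8.

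Bed shortages could work in the opposite direction by clipping the peak. With stays of roughly four to five days, however, four admissions a day occupy about 16–20 beds across the whole highlands, against eight to ten on average. Individual wards may fill, but a regional ceiling is unlikely at that load.

The amplitude to report is 2.0, with the interval from the bootstrap across years. Suitable wording would be: "Before the pandemic, recorded admissions for acute bronchiolitis among infants living in the highlands peaked in April, averaging 120 compared with a year-round monthly mean of 60 (peak-to-mean ratio 2.0; 95% bootstrap interval [lower] to [upper])." Naming it a peak-to-mean ratio prevents confusion with peak-to-trough amplitude, and it describes the average seasonal curve, since individual years may peak in different months.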